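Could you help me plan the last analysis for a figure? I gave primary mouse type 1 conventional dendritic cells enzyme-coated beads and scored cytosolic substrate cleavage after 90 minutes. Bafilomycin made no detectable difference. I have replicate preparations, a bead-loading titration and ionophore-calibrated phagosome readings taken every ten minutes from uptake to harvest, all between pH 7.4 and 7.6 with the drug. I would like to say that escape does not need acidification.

You can say that, within your assay's sensitivity. I would ask for a second neutralising agent if bafilomycin might have left a mild pH drop capable of triggering escape. Your calibrated readings exclude such a drop for the whole incubation.

Compare drug and vehicle among cells containing one bead, report the difference with its confidence interval across preparations, and take the detection limit from your titration. Put the pH time course in the same figure. Other groups' experience with this drug varies, so recheck pH before extending the claim to different cells.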